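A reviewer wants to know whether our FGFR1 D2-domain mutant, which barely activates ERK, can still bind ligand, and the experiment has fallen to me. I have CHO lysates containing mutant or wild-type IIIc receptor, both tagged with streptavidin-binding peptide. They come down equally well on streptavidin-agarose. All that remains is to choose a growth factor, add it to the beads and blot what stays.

I should use FGF2, at 5 µg per sample, and include a tube of ligand with empty beads. After an hour at 4°C, every tube gets washed with buffer containing 0.3% Nonidet P-40 and then PBS. FGF1 is tempting as the universal, less basic ligand, but the resin itself can hold enough of it to make a nonbinding mutant look competent. That behavior isn't widely documented, so my own control matters. I'll interpret the mutant only once wild-type beads clearly recover much more FGF2 than empty ones.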